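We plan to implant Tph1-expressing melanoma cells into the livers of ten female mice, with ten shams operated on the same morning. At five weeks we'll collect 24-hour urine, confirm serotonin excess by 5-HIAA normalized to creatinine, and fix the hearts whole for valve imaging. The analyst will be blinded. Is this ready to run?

Best answer: Your confirmation sits one metabolic pathway away from the thing you want to confirm. Whenever detection depends on a later event, the activity can be present and the signal absent. Young brain organoids, for example, can have the enzyme that makes the thyroid hormone T3 while none shows up in their medium, possibly because they keep or destroy it.

They need to export a product, and your mice need to oxidize one. Mice can also glucuronidate serotonin, which might divert the surplus, though that explanation is untested here. You could end up blaming perfectly good tumors.

Urinary 5-HIAA can look much like sham in this model even as the right-sided valves remodel, so make serotonin itself your primary analyte before starting. Freeze the urine promptly. After thawing, spin at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3 and run HPLC with electrochemical detection. Compare ln(serotonin/creatinine) between groups. Not every lab sees the discrepancy, so keep 5-HIAA as a secondary measure and plot both against valve volume.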